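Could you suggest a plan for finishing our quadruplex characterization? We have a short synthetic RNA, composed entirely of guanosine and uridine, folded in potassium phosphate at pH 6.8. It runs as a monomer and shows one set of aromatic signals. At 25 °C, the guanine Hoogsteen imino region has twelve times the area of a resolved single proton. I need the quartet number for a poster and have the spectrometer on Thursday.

The usual approach divides the imino proton count by four, which can miss a quartet when a stacked loop C•C pair undergoes protonation exchange near neutral pH. That situation calls for titrating the folded sample to below pH 6. Your RNA contains only guanine and uracil, however, so it cannot form that pair, and your present spectrum is suitable. Divide the total area by four times the one-proton area: 12/4 gives three quartets. Spend Thursday on a NOESY at pH 6.8 to confirm their three H1–H8 cycles.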